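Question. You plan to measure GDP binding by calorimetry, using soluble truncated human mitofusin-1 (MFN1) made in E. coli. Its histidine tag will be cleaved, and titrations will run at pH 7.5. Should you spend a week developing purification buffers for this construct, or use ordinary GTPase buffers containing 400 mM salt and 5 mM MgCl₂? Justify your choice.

Model answer. The obvious concern is interference from the tag, but it will be gone before the titration.

A subtler one is that the ligand is something the host also makes. A protein that holds such a molecule throughout purification starts the experiment partly filled, and appears to have fewer binding sites than it does. For that to happen, release must be slow enough to outlast the washes.

This is true of the close relative MFN2, which leaves ordinary buffers loaded with bacterial nucleotide and mostly dimeric, and needs magnesium-free purification in 0.8–1 M NaCl. The protein here, however, is MFN1. It releases GDP roughly thirteen times faster and is known not to need that treatment.

I would therefore use the ordinary buffers, with 400 mM salt and 5 mM MgCl₂, remove the tag, and proceed to the titration.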